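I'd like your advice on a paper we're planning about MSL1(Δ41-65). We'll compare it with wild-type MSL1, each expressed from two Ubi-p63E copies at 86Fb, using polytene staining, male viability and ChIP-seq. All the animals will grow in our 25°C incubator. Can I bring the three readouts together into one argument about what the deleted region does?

Yes, you can. Extra blots are called for when spreads from 18°C are paired with assays at 25°C, because adult msl-1-null females co-expressing wild-type MSL1 and MSL2-FLAG from that promoter and site have more of both proteins in the cold. Your animals will all share one incubator, including the larvae for spreads, so there is no temperature difference to shift dosage between assays. Copy number is matched too. Score the deletion against its wild-type control in each assay, and interpret the three results together.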